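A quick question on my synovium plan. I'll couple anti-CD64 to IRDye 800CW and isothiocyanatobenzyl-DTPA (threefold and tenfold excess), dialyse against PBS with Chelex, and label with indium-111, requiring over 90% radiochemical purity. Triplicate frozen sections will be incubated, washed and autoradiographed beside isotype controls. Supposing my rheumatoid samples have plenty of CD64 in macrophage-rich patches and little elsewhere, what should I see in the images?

My first thought is whether free indium-111 could draw a pattern of its own. It starts at under 10% of the activity, DTPA holds indium well over a section incubation, and washing removes most unbound material. To mislead, the remainder would have to concentrate in macrophage patches and do so only with the anti-CD64 preparation. A similarly labelled isotype would reveal such sticking, so I expect faint background at most.

I also wonder about the control, because CD64 is itself a high-affinity Fc receptor. Mouse IgG1 binds it poorly, whereas human IgG1 or mouse IgG2a could give some patchy control signal. That would narrow the contrast, although endogenous IgG competes for the Fc site and antigen-directed binding should still dominate.

Could conjugation spoil binding? Those modest excesses should attach roughly one or two dyes and a few chelators per antibody, which IgG usually tolerates.

So I expect clear hot spots over the macrophage-rich lining and sublining patches, low signal elsewhere, and much fainter isotype sections. The patches should recur across adjacent triplicates, with edges blurred by autoradiographic resolution and no individual cells resolved.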